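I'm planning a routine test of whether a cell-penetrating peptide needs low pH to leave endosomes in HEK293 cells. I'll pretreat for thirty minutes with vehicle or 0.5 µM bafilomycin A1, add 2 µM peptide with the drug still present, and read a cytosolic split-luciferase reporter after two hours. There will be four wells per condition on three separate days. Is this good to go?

Your negative condition is negative by reputation only. Measures meant to eliminate an activity often just shrink it, and what survives gets attributed to something else. People recording from neutrophils run into this when they swap chloride for larger ions to remove an anion current. The replacements still flow, and inflate the cation current they wanted to measure.

For you, the survivor would be a little proton pumping. If modest acidity releases your peptide, both groups will light up, and you'll credit a pH-independent route that may not exist.

I can only suspect this in HEK293 cells, and reports are mixed even for phagosomes. Still, dendritic cells given your dose can retain some acidification, probably explaining escape that disappears with ammonium chloride. As written, your experiment could get no further from a null result than "strong acidification is not required".

Before running it, add a calibrated endosomal pH measurement, such as ratiometric dextran imaging, covering both hours. Then add an ammonium chloride arm at the lowest concentration that prevents acidification. Keep the base present throughout, and verify that it doesn't dim the luciferase itself.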